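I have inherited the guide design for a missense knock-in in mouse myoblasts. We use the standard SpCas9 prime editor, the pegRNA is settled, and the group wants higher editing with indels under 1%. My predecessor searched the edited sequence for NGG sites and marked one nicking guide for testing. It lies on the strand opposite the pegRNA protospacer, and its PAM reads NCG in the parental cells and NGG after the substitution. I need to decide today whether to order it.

What I care about is whether this guide can nick before the edit is made, since simultaneous nicks on both strands raise indels. An NGG search causes trouble when it finds nothing specific to the edited allele and leaves me with guides that also cut parental DNA. In that case I would look for edit-overlapping NAG sites before settling.

Here the search has already found what I want. The substitution creates the PAM, so this is a PE3b guide. Had the parental PAM been NAG, selectivity would be only partial, but it is NCG, which SpCas9 barely recognizes. A weaker NAG guide would not rank above a newly created NGG site, and closeness to the pegRNA nick is no objection.

I will order it as marked and sequence replicates with untreated and pegRNA-only controls. From the fractions of correct, indel-free reads, I will calculate (treated − baseline)/(1 − baseline). The guide stays if it improves on the pegRNA alone and holds indels under 1%.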